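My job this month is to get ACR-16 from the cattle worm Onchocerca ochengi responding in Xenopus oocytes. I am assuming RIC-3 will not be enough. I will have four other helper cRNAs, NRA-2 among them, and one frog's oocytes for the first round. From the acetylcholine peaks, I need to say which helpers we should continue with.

Most people would inject all four and abandon them if nothing appeared. But Brugia malayi ACR-16 gains a little current when NRA-2 joins RIC-3, and loses some or all of it when helpers are pooled. I need to check whether mine does likewise.

I'll record receptor plus RIC-3 alone, with each helper separately, and with all four, on one day beside a working relative. The full mix stays in because some receptors need combinations. I'll continue with it only if it at least ties the best individual helper.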